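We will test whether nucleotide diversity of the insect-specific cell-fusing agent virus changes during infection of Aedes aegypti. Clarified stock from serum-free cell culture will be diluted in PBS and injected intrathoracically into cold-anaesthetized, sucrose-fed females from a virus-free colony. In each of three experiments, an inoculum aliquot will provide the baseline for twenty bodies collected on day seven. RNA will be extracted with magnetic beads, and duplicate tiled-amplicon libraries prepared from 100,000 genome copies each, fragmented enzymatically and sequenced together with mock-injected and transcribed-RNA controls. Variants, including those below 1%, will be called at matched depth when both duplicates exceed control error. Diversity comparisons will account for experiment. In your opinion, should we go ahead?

Following a virion from the stock, I see it diluted in PBS, waiting briefly in a needle and entering the haemolymph of a chilled mosquito. Without serum, some particles may stick to surfaces or lose infectivity. That would lower the founding dose, but probably with little preference among genotypes, and founder effects are part of establishing infection. The mosquito warms within minutes, so anaesthesia should scarcely shape a week of replication. Injection bypasses the gut, which is reasonable for a virus largely transmitted vertically.

Could day-seven RNA simply be leftover inoculum? Only a fraction of a microlitre of diluted stock enters, and this virus replicates well in its natural host, so progeny should dominate bodies that supply 100,000 copies per library. I also wonder about related viral sequences integrated in the Aedes aegypti genome, which could masquerade as variants. However, abundant viral template should swamp them, and mock-injected mosquitoes would reveal their amplification.

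Next I follow the extracted genomes into the libraries. A variant at 0.5% starts with about 500 copies, or roughly fifty if only a tenth are recovered, which is still enough to detect. Reverse transcription, PCR and enzymatic fragmentation can create recurring errors that duplicates alone would miss, but the transcribed RNA provides a background for these, and calls must exceed it twice. Matched input and depth keep the inoculum and bodies comparable. Each experiment also has its own baseline, so stock differences should not be mistaken for change within mosquitoes.

I would go ahead as planned. The risks I can identify are either small or already covered, and I am fairly confident that the design can measure a meaningful net change in diversity between the inoculum and day seven after injection.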